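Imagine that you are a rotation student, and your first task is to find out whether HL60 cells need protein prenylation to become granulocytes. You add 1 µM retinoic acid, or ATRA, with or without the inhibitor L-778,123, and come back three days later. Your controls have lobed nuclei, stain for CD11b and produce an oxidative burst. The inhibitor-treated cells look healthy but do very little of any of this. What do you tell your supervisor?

You say that you don't know yet. Three assays agreeing feels persuasive, but this drug can suppress all three in cells that are busy differentiating. An antibody sees CD11b on an intact cell only once it reaches the surface, and that journey depends on prenylated proteins. The drug also keeps nuclei from forming lobes. Could you use growth arrest instead? No, because the inhibitor halts division without any ATRA.

So you ask the messenger RNA. Grow cells with nothing added, with inhibitor alone, with ATRA and vehicle, and with ATRA and inhibitor. Make twins of those last two, and at 24 hours wash the twins into medium containing neither agent. One day of ATRA is enough at 5 µM, but you used 1 µM, so check that the vehicle twin differentiates. If it doesn't, both twins need their ATRA back.

On Day 3, do RT-qPCR for ITGAM, which encodes CD11b, along with ITGB2 and JAML. Preferably include some genes that should fall or stay flat. Subtract the reference Ct from the target Ct, then subtract the same difference for untreated cells. That is ΔΔCt, and your fold change is 2^(−ΔΔCt). Check that your reference holds steady, since these cells lose RNA and turn down ribosomal genes as they mature.

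Here is what decides it. If the panel rises far above the untreated and inhibitor-only cultures, in the same pattern as your ATRA control, the program is underway. You may say "blocked" only when living cells fail this test too. Nobody has validated a cutoff, so compare partial effects with the scatter among independent repeats.

Now measure surface markers and burst in washed and unwashed cultures. Expect the washed cells to gain both while their nuclei stay round, and log shape separately. Why do both experiments? Transcripts don't prove that a cell works, and recovery alone might mean you had merely released a block.

Remember that the trafficking story is an inference, drawn from one drug in one line. With other compounds, CD11b is still a fair screen, but check negatives by mRNA whenever trafficking might be disturbed.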